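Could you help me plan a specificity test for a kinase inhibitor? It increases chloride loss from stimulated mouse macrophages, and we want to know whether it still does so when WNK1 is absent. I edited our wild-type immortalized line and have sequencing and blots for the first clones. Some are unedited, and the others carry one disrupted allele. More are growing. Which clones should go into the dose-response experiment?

Your test requires true nulls, because heterozygotes retain the drug's target. Remake the knockout in macrophages lacking ASC, NLRP3 or caspase-1. WNK1 loss promotes inflammasome activation, which probably kills nulls during cloning, so your remaining colonies are unlikely to help. In a deficient parent, screen 30–40 clones and expect about a fifth to be null. That estimate rests on thin evidence, so update it as you genotype. Confirm loss by sequence and blot, then run matched dose curves on nulls and control clones from that new parent.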